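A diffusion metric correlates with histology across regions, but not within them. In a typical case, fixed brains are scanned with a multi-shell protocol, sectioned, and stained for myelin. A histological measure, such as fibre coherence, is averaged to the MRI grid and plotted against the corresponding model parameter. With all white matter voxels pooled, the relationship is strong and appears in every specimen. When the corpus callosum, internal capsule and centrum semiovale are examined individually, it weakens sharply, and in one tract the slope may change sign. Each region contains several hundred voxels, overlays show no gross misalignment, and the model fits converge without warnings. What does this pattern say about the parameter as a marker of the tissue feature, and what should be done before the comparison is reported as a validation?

The parameter distinguishes tracts, but has not yet been shown to track the feature itself. Tracts differ together in coherence, axon calibre, packing and myelination, and any of these could drive the pooled correlation in every specimen. Weak correlations within tracts do not disprove the marker, however, because the true range there may be small relative to measurement error.

Four checks should come before reporting:

- Estimate reliability within each tract from adjacent sections and repeat or split diffusion data. Shift the registration by half to one voxel, since overlays hide errors that size. If reliability is poor, average into larger patches and see whether the relationship returns.

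- Fit a mixed model with separate terms for regional means and deviations from them, allowing for specimen and spatial autocorrelation. Similar slopes between and within regions support the marker.

- Add myelin density as a covariate and see whether the coherence slope survives. Dispersed white matter tends to have fewer myelinated axons, and both changes lower anisotropy, so coherence alone can carry a density effect. Compare orientation measures in the section plane, since histology misses through-plane spread.

- Check whether the reversed slope recurs across specimens after excluding edge and crossing voxels. If so, suspect a confound or model bias.

Report both levels. If reliable measurements with adequate range still disagree, describe the parameter as a correlate of regional differences. If reliability is low, call the voxelwise test inconclusive.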